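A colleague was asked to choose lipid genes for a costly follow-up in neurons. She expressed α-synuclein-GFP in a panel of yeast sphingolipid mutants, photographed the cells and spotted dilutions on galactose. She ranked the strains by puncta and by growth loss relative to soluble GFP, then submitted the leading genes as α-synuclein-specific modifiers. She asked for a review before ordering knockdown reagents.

The shortlist should be rebuilt, since it may favor strains that mishandle any abundant membrane-targeted protein. With sphingolipid synthesis impaired, a plasma membrane anchor is enough to send harmless GFP into puncta and sometimes hinder growth. Her soluble reference misses this effect, which can rival the one she ranked.

She should attach the nine C-terminal residues of Ste18 or Ras2 to the end of GFP and express it from the same vector and promoter. After confirming comparable abundance, surface localization and harmlessness in wild type, she should retest the panel with all constructs. Puncta should be scored around six hours after induction and growth around day three, without merging the scores.

For each construct, let R equal mutant growth divided by wild-type growth. Genes remain candidates for specific toxicity where α-synuclein's R is reproducibly below anchored GFP's. Similar reductions indicate a general handling defect. Shared puncta need not disqualify a gene if α-synuclein is still more toxic.

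Spot assays support only a coarse ranking, and yeast cannot establish what neurons will do. The follow-up should carry its own anchored control.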